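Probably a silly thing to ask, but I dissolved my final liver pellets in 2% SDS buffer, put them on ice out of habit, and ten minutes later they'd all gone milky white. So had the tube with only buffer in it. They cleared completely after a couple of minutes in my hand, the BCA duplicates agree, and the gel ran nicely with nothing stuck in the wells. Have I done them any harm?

No, your samples are fine. SDS comes out of solution in the cold, and a 2% solution readily turns milky on ice. Your buffer-only tube shows that the detergent was responsible, and the complete clearing, agreeing duplicates and clean wells all fit with the protein being properly dissolved. There is no need to repeat anything.

From now on, keep them at room temperature while you work and freeze them for storage, in aliquots if you'll be going back to them often. They will look cloudy again as they thaw, so give them a few minutes at 25 to 37 °C, mix, and check that they're completely clear before pipetting.

The one thing to avoid is spinning or sampling a tube while it's cloudy, because some protein can come down with the SDS and make your loading uneven. A centrifuge left at 4 °C is the easy way to get caught out, so do any clarifying spins at room temperature.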